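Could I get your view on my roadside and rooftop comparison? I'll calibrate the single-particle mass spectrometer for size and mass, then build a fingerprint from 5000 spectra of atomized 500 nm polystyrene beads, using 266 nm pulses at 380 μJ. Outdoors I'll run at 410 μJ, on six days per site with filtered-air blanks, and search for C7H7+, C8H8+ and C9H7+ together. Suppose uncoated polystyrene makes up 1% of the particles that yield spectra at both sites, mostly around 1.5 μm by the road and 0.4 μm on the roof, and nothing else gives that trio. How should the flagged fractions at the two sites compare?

They should come out about the same, close to 1% at each site.

What gives me a moment's pause is size, since a 1.5 μm particle has roughly 50 times the mass of a 0.4 μm one. To skew the comparison, though, size would have to make one of your three ions disappear. Those ions come from the styrene repeat unit, which is the same at both sizes and absorbs at 266 nm, and there's no coating in the way. A larger particle may be only partly ablated, but what comes off is still polystyrene. I'd expect intensities and peak ratios to shift somewhat, which matters little when you only ask whether three prominent fragments are present. The step from 380 to 410 μJ is about 8%, and both sites share it.

Size does affect inlet transmission and hit rate, but your 1% is already defined among particles that yield spectra. With nothing else giving the trio, expect roughly 100 flags per 10,000 spectra at either site, give or take about ten from counting.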